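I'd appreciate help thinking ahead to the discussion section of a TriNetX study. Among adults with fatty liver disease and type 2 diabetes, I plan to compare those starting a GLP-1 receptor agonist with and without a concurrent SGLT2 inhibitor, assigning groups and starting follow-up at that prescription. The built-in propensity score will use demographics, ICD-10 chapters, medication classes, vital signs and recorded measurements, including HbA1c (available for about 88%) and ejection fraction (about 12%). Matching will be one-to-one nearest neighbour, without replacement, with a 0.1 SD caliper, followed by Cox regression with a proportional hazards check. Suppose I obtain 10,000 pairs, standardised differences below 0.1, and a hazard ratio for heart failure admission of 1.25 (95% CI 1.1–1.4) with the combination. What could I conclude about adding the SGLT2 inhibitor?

I first ask why someone starting a GLP-1 agonist would also be taking an SGLT2 inhibitor. Glucose control is one reason, but these drugs are specifically prescribed for heart failure and chronic kidney disease, both strong predictors of heart failure admission.

Would the matching remove that difference? An ICD-10 chapter treats uncomplicated hypertension and severe heart failure alike as circulatory disease. Medication classes help, but may lump loop diuretics with thiazides. Ejection fraction is missing for 88%, and those measured are a selected group. Standardised differences below 0.1 therefore tell me little about balance in heart failure itself.

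How much imbalance would I need? Suppose, roughly, that existing heart failure raises admission risk eightfold. Prevalences of 16% in the combination group and 10% in the comparison group give average relative risks of 2.12 and 1.70, a ratio of 1.25 with no drug effect. Even concealing a true 30% benefit would need only about 29% against 10%, which is plausible when heart failure is an indication. Neither 10,000 pairs nor a satisfactory proportional hazards check addresses this.

Could the harm be real? SGLT2 inhibitors are established to reduce heart failure admissions, and I see no good reason for fatty liver or a GLP-1 agonist to reverse that.

I would report an association most likely explained by confounding by indication, and would not conclude that adding the inhibitor raises risk. Before running the study, I would match on specific heart failure codes, previous admissions, cardiomyopathy, kidney disease, loop diuretics and sacubitril–valsartan, then stratify by baseline heart failure. I would also compare heart failure admissions in the year before the index date in the original matched groups, where an excess would expose the imbalance. To estimate the effect of adding the drug, I would compare GLP-1 users newly starting it with those starting another add-on.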